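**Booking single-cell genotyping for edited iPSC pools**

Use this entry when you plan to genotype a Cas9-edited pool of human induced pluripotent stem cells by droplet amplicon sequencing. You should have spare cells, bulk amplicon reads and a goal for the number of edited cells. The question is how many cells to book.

1. Look for abundant long deletions in bulk. At one such PDCD1 site in primary human T cells, Tapestri reports substantially less editing than bulk, with fewer deletions above about 40 bp. Whether iPSCs behave likewise isn't established.
2. If they are rare, use the bulk rate. Otherwise, start from small-indel reads divided by all reads, an uncalibrated estimate that assumes every long deletion is missed.
3. Run one pool through both assays and overlay indel-length histograms as fractions of all alleles. A single-cell deficit only in long deletions, exceeding replicate scatter, identifies an affected target.
4. Book affected targets from the pilot's single-cell rate, because bulk would overpromise edited calls.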